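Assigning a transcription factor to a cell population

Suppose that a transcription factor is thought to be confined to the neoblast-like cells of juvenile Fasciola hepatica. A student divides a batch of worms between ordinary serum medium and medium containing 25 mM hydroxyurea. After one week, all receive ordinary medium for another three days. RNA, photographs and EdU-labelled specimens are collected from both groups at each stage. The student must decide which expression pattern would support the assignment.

The usual approach demands suppression followed by recovery, but it wrongly assumes that this arrest lifts promptly. Three days after washout, the worms are growing again while labelled nuclei remain few, so a neoblast transcript should remain low.

Express the candidate, nanos, argonaute and EdU counts as fractions of their age-matched controls. The assignment is supported if all fall and stay low together. Evidence for the continued arrest is limited, so let the EdU specimens decide whether it occurred. Reserve a rebound requirement for doses shown to allow proliferation to resume.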